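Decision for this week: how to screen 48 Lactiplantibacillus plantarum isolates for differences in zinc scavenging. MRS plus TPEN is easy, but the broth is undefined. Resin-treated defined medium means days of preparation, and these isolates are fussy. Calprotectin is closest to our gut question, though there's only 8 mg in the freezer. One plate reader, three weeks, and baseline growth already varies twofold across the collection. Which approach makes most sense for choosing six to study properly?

I'd screen in MRS plus TPEN and save the calprotectin for the finalists. Undefined broth is acceptable for ranking if you use one batch, compare each isolate with itself, and show that zinc rescues growth.

1. Spend the first few days finding the range with four isolates, including fast and slow growers. Try twofold TPEN steps from about 5 to 320 µM with matched solvent. MRS is rich in metals, especially manganese, so go higher if needed.
2. At an inhibitory dose, compare zinc, manganese and iron add-backs equimolar to TPEN. Zinc rescue alone is weak evidence because it simply occupies the chelator, so look for the others rescuing less well.
3. Screen all 48 untreated, at three TPEN doses around the transition, and at the top dose plus zinc. Start washed cells at OD 0.02 and run three independent repeats, about four plates each with a shared reference strain and blanks. Incubate sealed plates outside the reader, then mix and read at about 8 and 24 hours.
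4. Rank by growth relative to each isolate's untreated control. Plot that against baseline growth to check that you aren't just selecting slow growers, and check final pH, since acidification changes chelation.
5. In week three, retest about ten from the extremes with calprotectin. Sixty 100 µL wells at 500 µg/mL use 3 mg, leaving enough for a pilot and zinc rescues. Use diluted MRS with about 2 mM calcium, and confirm inhibition first, because the broth's metals can swamp the protein. Run the main comparison with excess manganese and no added zinc, since calprotectin binds both and manganese starvation can hide differences in zinc uptake. This dose binds about 21 µM manganese, so half-strength MRS (over 100 µM) should already supply an excess, but top it up if you dilute much further. The benefit may not hold in every organism, and this species needs a lot of manganese, so pilot with and without extra and check that zinc still rescues.

Choose three tolerant and three sensitive isolates with similar baseline growth. Tolerance could reflect lower zinc demand rather than better scavenging, so measure cellular zinc by ICP-MS in the follow-up.

Resin-treated defined medium, with manganese and the other required metals except zinc restored, is best kept for those six. I'd only use it for the screen if the pilot shows no zinc-specific window in either full or half-strength MRS.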